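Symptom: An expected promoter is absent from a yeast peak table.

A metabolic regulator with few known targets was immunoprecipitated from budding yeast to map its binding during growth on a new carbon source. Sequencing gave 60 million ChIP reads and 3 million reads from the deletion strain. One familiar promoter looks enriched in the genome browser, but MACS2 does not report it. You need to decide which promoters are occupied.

Possible cause: The ChIP is twenty times deeper than its control. MACS2 scales the signal down arithmetically, which can recover only about half the peaks obtained from a truly smaller sample. The mechanism is unsettled and the evidence narrow, so test for it directly.

Test: Make five subsets of about 3.6 million reads from the alignment before deduplication. Run `samtools view -b -s 11.06`, changing the integer seed each time. Call them against the deletion strain at q = 0.05. If they yield more peaks than the complete file, work from the subsets.

Completeness check: Call each subset with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the cross-correlation fragment length. Most candidates will be noise. Filter every pair of lists by irreproducible discovery rate, accepting peaks that consistently pass 0.01. These should agree with the default subset peaks. If not, repeat at other depths.

Follow-up: Verify occupancy in an independent culture, since all subsets inherit the same artifacts. If the familiar promoter remains visible only by eye, report it separately.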